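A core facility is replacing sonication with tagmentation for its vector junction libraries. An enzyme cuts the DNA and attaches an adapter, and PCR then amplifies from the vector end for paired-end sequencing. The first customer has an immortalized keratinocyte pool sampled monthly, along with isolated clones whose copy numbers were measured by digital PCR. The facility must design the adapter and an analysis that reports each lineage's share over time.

Map the pairs with BWA-MEM and impose no whole-read identity threshold. The reason follows from how the counts arise.

Suppose site i contributes n_i molecules, and a proportion s_i survives filtering. Its reported share is n_i s_i / Σ(n_j s_j), which is correct only if survival is equal across sites. Wherever the enzyme cuts, all reads from one site cross the same flank. A local difference from the reference can therefore drive s_i almost to zero under BLAT's 95% filter, while inflating every other share.

Now consider counting. Only a limited number of cut positions give a sequenceable fragment. As n_i grows, new molecules increasingly repeat old lengths, so the length count flattens. A dominant clone can lose tens of percentage points despite statistical correction. Random tags have much more room.

These two arguments give the procedure.

1. Build a unique molecular identifier (UMI) into the adapter, using two random six-base blocks around a fixed anchor. Discard anchor mismatches and record the UMI before trimming.
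2. After mapping, demand an exact match for the first three genomic bases and at least 60 aligned bases. Accept reads in repeats only above a mapping quality chosen from controls.
3. List ambiguous hits separately, since clustering them can manufacture abundant sites.
4. Combine positions within about seven bases, checking that the site count has levelled off.
5. Compute share_i = U_i / ΣU_j, where U counts distinct UMIs. Compute read and length shares too. A leader that is low only by lengths suggests saturation.
6. Sequence the isolated clones, expecting k sites near 1/k each for k copies. Mix a single-copy clone into polyclonal DNA from 0 to 100%, including 50% and 75%. Minimize mean squared error, inspect every clone for dropout and freeze the settings.

The supporting evidence is limited to one cell line and sheared DNA, so those controls must establish that it carries over.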